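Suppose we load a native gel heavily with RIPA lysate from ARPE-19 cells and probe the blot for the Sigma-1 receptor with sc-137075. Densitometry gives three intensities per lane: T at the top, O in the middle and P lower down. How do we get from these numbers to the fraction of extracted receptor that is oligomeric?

Each intensity equals receptor signal plus background. Knockout lysate on the same native gel gives the background term alone, which a clean SDS-PAGE band cannot supply.

In this preparation, T is about equal in wild-type and knockout cells, so its receptor term is approximately zero. The tempting ratio (T+O)/(T+O+P) therefore adds background to numerator and denominator, and comes out too high.

Run the knockout alongside and keep only regions that disappear. Lacking one, assign regions provisionally with the antagonist BD-1047, which moves signal from protomers (P) to oligomers (O). Dropping T leaves the quantity to report: oligomer fraction = O/(O+P).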